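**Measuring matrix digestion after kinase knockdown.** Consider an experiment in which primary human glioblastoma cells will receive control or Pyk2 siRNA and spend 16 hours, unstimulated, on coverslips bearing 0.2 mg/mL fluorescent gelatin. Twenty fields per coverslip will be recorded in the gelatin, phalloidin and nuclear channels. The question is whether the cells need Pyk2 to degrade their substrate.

Gelatin looks dark whether it has been digested or dragged away. In some primary human glioblastoma lines, Pyk2 siRNA causes cells to fold and tear it, so thresholding could hide reduced digestion.

Examine every condition's raw images alongside actin. Digestion typically lacks bright borders, whereas tears have sharp edges beside bright, crumpled coating. Where cells have torn it, calculate dark area per nucleus with and without blindly drawn masks, using one threshold. Because masking may remove the most affected cells, report both scores when their conclusions differ. If tears cannot be distinguished from digestion, declare that condition unquantifiable.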